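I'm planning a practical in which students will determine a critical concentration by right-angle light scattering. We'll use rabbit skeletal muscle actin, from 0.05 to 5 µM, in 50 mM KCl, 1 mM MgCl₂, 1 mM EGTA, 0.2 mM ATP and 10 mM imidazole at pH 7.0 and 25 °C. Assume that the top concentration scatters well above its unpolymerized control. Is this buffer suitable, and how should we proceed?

Your buffer is suitable. An additive is called for with the haloarchaeal actin Salactin, which pellets with ATP in 2.9 M KCl but can give no optical signal, and so is read in 17.6% PEG 8000. You have muscle actin that scatters clearly as it is. PEG would solve nothing and might shift the value you want.

1. Clarify the monomer stock by ultracentrifugation, measure its concentration and filter the buffers.
2. Polymerize a concentrated stock in your buffer, then dilute it across your range. Place several points below 0.5 µM, since the threshold should be in the low tenths of a micromolar.
3. Leave the dilutions at 25 °C until their readings stop changing. Preparing them the day before is convenient.
4. Read at 90° with a fixed wavelength and fixed slits, and subtract the buffer blank.
5. Fit a line to the rising points and take its intersection with the monomer baseline as the critical concentration.

Run the practical in the PEG-free buffer you describe.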